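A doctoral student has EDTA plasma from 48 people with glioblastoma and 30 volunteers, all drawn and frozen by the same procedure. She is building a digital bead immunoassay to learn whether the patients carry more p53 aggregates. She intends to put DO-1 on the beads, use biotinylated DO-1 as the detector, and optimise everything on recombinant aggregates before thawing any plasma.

**Question 1. What will her design count, and what should she change?**

It excludes monomers but counts anything displaying two DO-1 epitopes. Normal p53 forms dimers and tetramers, which cannot be assumed to fall apart in plasma. They are the probable reason that healthy people read almost as high as patients with this design. She should keep DO-1 beads, which capture regardless of conformation, and try biotinylated PAb240, which binds an epitope exposed by unfolding.

**Question 2. How should she decide between the detectors?**

She must use plasma, because recombinant aggregates give more signal with DO-1 while revealing nothing about background in healthy people. She should run both detectors on at least ten patients and ten volunteers, then keep the one that separates the groups and leaves volunteers near the blank. Expect this to be PAb240, despite a severalfold weaker signal.

For each test, she bath-sonicates 20 µL plasma in ice water for five minutes, adds 80 µL diluent and captures for 30 minutes at 30°C. She applies 0.3 µg/mL detector and then 150 pM streptavidin-β-galactosidase for ten minutes each, washing after every step. Signal-to-blank ratio and dynamic range guide any changes in concentration.

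**Question 3. What remains before she can report a difference?**

Recombinant aggregates vary too much to serve as anything beyond positive controls. For calibration, she couples equal amounts of both PEG-spaced epitope peptides to 15 nm carboxylated silica using EDC and sulfo-NHS. She fits a four-parameter logistic curve weighted by 1/y², reports particle equivalents and derives the detection limit from the blank mean plus 2.5 standard deviations.

She then checks that separation survives normalisation to total protein and investigates extreme values for anti-mouse antibodies. Since PAb240 also binds unfolded monomers, she confirms aggregates by pull-down and super-resolution imaging with the same pair, comparing cluster sizes with denatured monomer. Any cutoff needs independent validation, and a raised level establishes neither tumour type nor TP53 mutation.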